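Can insisting on fresh material make a measurement worse? Apparently so in rat eyes, where fresh dissection leaves drug-laden pigment stuck to the retina and inflates its reading. A short formalin soak allows cleaner separation while losing surprisingly little drug from pigmented eyes. The reason is unsettled, and albino eyes lose more. What I take from this is that dodging an assumed loss can introduce a real error.

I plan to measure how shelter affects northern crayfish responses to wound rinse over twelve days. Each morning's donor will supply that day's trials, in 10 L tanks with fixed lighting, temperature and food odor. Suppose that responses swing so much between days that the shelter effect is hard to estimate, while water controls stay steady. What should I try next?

I too am accepting a source of error to keep my material fresh, although detectable activity often outlives preservation. Daily killing is my fresh dissection, freezing my formalin, and donor variation my stray pigment. Donors might not explain the swings, but with one per day I couldn't tell. Adding days would consume more animals and leave that ambiguity intact.

This rinse can keep its alarm effect for about a month at −20°C, even when one donor is spread through 10 L. Why is unknown, and the record in other labs is uneven, so I'll have to verify it here.

For the repeat, I would use three donors in place of twelve, flushing each one's cuts with 100 mL of water. I'd filter and pool the rinse and freeze single-day tubes straight away. After thawing, I'd dilute tenfold and give 20 mL per tank within 3.5 hours. Water controls from first day to last should show whether the stock works and whether it fades.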